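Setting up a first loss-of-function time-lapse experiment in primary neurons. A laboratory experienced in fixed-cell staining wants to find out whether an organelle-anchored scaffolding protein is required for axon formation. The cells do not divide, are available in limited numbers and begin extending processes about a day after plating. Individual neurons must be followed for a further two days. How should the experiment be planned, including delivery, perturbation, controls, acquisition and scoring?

I would electroporate before plating with a fluorescently marked CRISPR construct. A dominant-negative anchoring fragment acts within about a day, but can compromise survival, mimicking failed initiation. For AKAP9 in adult rat sensory neurons, the fragment suits only short readouts, while knockout acts soon enough to block initiation. Other scaffolds may turn over more slowly, so pilot depletion and survival. If depletion comes too late, replate or use a tolerated fragment dose.

Use a small-volume cuvette, starting with 100,000 cells and 0.5 µg DNA, including a cytoplasmic red marker. Plate on polylysine/laminin-coated glass. Run a non-targeting guide and, ideally, a second targeting guide alongside. First confirm depletion and organelle integrity by staining at 24 and 48 hours.

From about 18 hours, image 20 to 30 fields per condition every 15 minutes for 48 hours, using autofocus, 20x phase contrast, hourly dim fluorescence and humidified CO2 at 37°C. Keep an unimaged dish to detect phototoxicity.

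Score blind across at least three preparations, recording axon initiation, length and death separately. Define axons beforehand and confirm with Tau-1 staining.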